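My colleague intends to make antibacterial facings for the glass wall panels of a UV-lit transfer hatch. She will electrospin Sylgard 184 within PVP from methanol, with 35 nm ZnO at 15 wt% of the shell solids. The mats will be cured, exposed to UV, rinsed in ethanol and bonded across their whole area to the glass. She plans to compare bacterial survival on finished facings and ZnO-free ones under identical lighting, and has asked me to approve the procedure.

The point to examine in this recipe is what the finished material has to let through. Silicone fibers spun with this much ZnO in their PVP shell end up as a film that passes almost no air once cured, irradiated and rinsed. For a mask or vent, that would be disqualifying, and the particles would have to be attached after curing and washing.

These facings, however, will be bonded to glass. They work at their exposed surface, and the backing already blocks all airflow. Low permeability costs her nothing, so there is no need to rearrange the process to preserve it.

Her assay also asks the right question. Rinsing removes a good deal of the ZnO, and testing finished facings measures the activity of what remains. She should simply describe 15 wt% as the amount supplied in the shell. Her identically lit controls will separate the contribution of ZnO from that of the lamp.

I approve the procedure as written, with the particles in the shell solution.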